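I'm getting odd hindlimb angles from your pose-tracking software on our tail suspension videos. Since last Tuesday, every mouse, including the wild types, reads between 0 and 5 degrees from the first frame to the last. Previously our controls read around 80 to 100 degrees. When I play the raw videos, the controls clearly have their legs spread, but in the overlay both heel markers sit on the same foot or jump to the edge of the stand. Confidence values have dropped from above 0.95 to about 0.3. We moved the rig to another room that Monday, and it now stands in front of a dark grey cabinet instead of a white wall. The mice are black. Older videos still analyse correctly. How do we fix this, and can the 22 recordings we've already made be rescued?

The dark cabinet is almost certainly the cause, because the tracker can't distinguish black legs from it. Put matte white board behind the mouse, match the old camera position and light diffusely from the front. Check that one control returns to 80 to 100 degrees with confidence above 0.95. If not, check exposure, focus and flicker.

Since you can see the legs, the 22 recordings are probably recoverable. Discard their current angles and try these in order:

1. Adjust gamma and contrast on copies of two videos and reanalyse. If the markers follow the correct heels, apply the same settings to all 22.
2. If retraining is available in your version, label 10 to 20 varied frames per video and add them to the original training set.
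3. Otherwise, measure by hand with Fiji's angle tool, using the same landmarks on one frame per second, blind to genotype. For 22 videos, this may be quicker than retraining.

Before pooling results, measure a few old and rescued videos by hand to confirm that the methods agree. Don't just lower the confidence cutoff, as that only accepts misplaced markers. Re-record any mouse whose heels you can't locate by eye.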